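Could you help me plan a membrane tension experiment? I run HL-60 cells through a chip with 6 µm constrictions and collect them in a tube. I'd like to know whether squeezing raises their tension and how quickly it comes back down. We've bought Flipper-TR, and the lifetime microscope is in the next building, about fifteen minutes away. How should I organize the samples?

Bring fixative to the chip, because live cells may recover during your walk. Prestained cells fixed while stretched can keep their longer Flipper-TR lifetime.

1. Load living cells with 1 µM probe for 40 minutes at 37 °C.
2. Collect brief fractions, fixing one within about a minute of squeezing and others after two, five and ten minutes. This timing matters most. Include unsqueezed cells.
3. Alongside, fix stained cells in full-strength PBS and cells still swollen in half-strength PBS, maintaining each buffer's strength.
4. Use 4% paraformaldehyde for 15 minutes at room temperature throughout, then rinse twice.
5. Settle on poly-L-lysine glass and image cell equators at a consistent interval after fixation. From a biexponential fit, take the component with most photons.

Support for this comes from a single cell line, so confirm that your swollen control reads higher and late fractions approach baseline. Without osmotic separation, a negative result is uninterpretable, and you should fix earlier or measure live. Present changes relative to fixed controls, without converting them to absolute tension.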